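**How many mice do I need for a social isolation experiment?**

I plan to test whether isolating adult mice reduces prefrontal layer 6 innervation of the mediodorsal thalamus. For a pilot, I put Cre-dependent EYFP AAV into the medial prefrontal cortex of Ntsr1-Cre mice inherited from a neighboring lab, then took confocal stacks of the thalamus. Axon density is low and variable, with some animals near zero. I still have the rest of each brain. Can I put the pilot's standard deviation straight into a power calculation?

**Best answer:** First find out whether you labeled layer 6. More mice will not help if the reporter is in another pathway.

The line's reputation comes from primary cortex, and labs disagree about its prefrontal pattern. One outcome, associated with GN220, is a small layer 5a population that densely innervates the nucleus accumbens, leaving layer 6 empty. The other, from a line listed as GN209, is mostly layer 6 corticothalamic cells with some layer 5. Founder line is an untested explanation, so examine your own tissue.

1. Ask your neighbors exactly which line they gave you.
2. Immunostain EYFP to recover thin axons and dim cell bodies.
3. Count cells by layer, which is the decisive step. Calbindin marks layer 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. Layer 5a falls between the first two bands. Locate prelimbic cortex by its parvalbumin-poor layer 2/3. Your near-zero animals may simply have very few labeled cells.
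4. Image sections every 300 micrometers through the brain, including both accumbens and thalamus. Use calbindin to delineate accumbens and tyrosine hydroxylase for the ventral tegmental area (VTA).
5. Compute density as axon length divided by imaged volume, then take ratios between targets within each animal.
6. Put the same virus into primary motor cortex of separate mice from the colony. Normal layer 6 labeling there argues against a bad virus or line.
7. Verify the targets with a retrograde tracer. About nine in ten accumbens-projecting cells should lie in layers 2/3 and 5a, and nearly all VTA-projecting cells deeper. Markers alone cannot identify a target.

If you have layer 6 corticothalamic cells, estimate the variance from the immunostained material. If you have layer 5a cells, run a new pilot with FoxP2-Cre, bearing in mind that it includes some layer 5 and also labels axons in VTA.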